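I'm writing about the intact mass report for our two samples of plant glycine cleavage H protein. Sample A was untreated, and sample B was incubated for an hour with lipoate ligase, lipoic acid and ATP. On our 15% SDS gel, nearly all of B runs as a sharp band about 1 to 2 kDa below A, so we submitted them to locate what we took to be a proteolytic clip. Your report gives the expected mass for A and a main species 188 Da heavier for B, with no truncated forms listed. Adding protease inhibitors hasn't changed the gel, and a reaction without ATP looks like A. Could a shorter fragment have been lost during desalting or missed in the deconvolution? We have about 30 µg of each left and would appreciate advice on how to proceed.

A lost fragment is very unlikely, and your reaction appears to have worked. The extra 188 Da is what one lipoyl group adds, so the main species in B is full-length, lipoylated H protein. The ATP requirement and the lack of effect of protease inhibitors both fit.

Small, acidic proteins such as H protein bind SDS poorly, so mass predicts their mobility badly. E. coli H protein runs visibly faster on SDS gels when octanoylated, despite being heavier, and your lipoylated protein is very likely doing the same. The cause is uncertain, but may be a change in SDS binding, charge or conformation. A small peptide could be lost during desalting, but a clip affecting nearly all of B would leave a large fragment that should dominate the spectrum.

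You can reasonably proceed with B as it is. If you want confirmation, I would do the following, in this order:

1. Run 1 to 2 µg each of A, B and a mixture on your usual 15% SDS gel. If the mixture gives two clean bands, you can follow the reaction this way, reading the lower band as product and any upper band in B as unmodified protein. If they overlap, try a 15 to 20% native gel, where B should run ahead because it is more negatively charged.
2. Blot 100 to 200 ng of each with an anti-lipoic acid antibody, using a 0.2 µm membrane to retain this small protein. The faster band in B should react strongly, with little or no signal from A.
3. Include a reaction with ligase and ATP but no lipoic acid next time. It should look like A, although ligase purified with bound lipoyl-AMP can give a trace of product.

If you need to establish the site for publication, send us about 5 µg of each for peptide mapping. Glu-C is a useful alternative to trypsin, which will not cut at the modified lysine. Mention the lipoyl group on submission, because reduction and alkylation change its mass.

These checks will use less than 10 µg of each sample. Freeze the rest in small aliquots at −80 °C, keeping some B as a lipoylated gel standard.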